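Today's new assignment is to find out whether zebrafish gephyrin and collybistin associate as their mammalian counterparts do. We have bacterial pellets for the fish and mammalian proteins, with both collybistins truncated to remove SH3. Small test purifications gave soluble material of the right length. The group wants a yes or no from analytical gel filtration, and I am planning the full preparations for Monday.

Ordinarily I would keep only clean gephyrin trimers and mix in buffer, but that gives separate peaks even with mammalian SH3-deleted collybistin. I could mistake my pooling choice for a species difference. The assembly, apparently over 5 MDa, requires higher gephyrin oligomers or brain lipids, and does best with both. I will therefore save any material near 1.2 MDa separately and test each pool with and without solubilized Folch extract, alongside single-protein controls. I cannot assume the fish proteins share these requirements, so mammalian oligomers plus lipid will be my positive control.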